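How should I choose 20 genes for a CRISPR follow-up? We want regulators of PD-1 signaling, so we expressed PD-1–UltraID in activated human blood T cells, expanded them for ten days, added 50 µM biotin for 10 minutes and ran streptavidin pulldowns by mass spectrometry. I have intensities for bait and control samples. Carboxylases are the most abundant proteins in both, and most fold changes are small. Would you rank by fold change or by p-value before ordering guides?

Hold the guide order, because either ranking may just sort background. Carboxylases carry biotin naturally and are captured whether or not UltraID did anything. Your pulse suits cell lines, whereas expanded primary T cells can need ten times the concentration and hours of labeling. I would redo the experiment starting from 500 µM for 16 hours at 37°C.

First, try the construct in a cell line with your existing pulse. If it labels there and is expressed in your T cells, but their streptavidin blot shows no added signal, suspect the labeling conditions.

Next, make fresh cultures at roughly 20% transduction and sort for the reporter. Include untransduced cells and a size-matched inert protein fused to UltraID, all activated alike. Do not switch to biotin-free medium to suppress the carboxylase signal, as deprivation can provoke stress and inflammatory responses.

Then cross two doses, 50 and 500 µM, with two times, 2 and 16 hours, and include no-addition samples for each culture. This check matters because the suggested values have not been established across baits. Choose an aqueous stock to avoid the 1% DMSO that a 50 mM stock would contribute. Rinse the cells extensively before lysis so that free biotin does not block capture.

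Carry forward the smallest dose and shortest time at which the bait lane clearly exceeds its no-addition lane and differs from the inert fusion. Make sure the treatment leaves viability, CD69 and cytokine production alone. Sixteen hours gives a cumulative neighborhood, so use windows of about 2 hours if timing after stimulation matters.

Finally, run the screen more than once, with total lysates to reveal abundance changes. Check for known partners, such as SHP-2 when PD-1 is engaged. Lists may overlap only modestly, so draw your 20 genes from proteins repeatedly enriched over the control fusion.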